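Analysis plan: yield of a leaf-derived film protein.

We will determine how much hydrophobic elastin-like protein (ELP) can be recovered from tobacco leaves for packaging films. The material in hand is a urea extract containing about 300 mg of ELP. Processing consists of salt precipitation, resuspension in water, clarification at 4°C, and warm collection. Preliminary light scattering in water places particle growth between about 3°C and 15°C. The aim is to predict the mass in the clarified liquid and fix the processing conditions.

The primary variable will be the duration of the cold spin. Treating the transition as a sharp cutoff would predict total loss at 4°C, while judging by clarity would predict none. A protein just entering its aggregation range should remain mostly in the supernatant, with losses that rise over time in the centrifuge.

**Preparation.** We will remove urea by precipitating with the least ammonium sulfate that works, testing 0.4 M first. Each gram of pellet will receive about 7.5 ml of cold water. Urea will not be retained as a solubility aid, since at 4 M it can raise the transition beyond practical warming. Dynamic light scattering at 2°C intervals from 0°C will establish the start and end of aggregation at this concentration, with sizes interpreted qualitatively.

**Measurement.** Matched aliquots will be spun at 17,000 g and 4°C for 2, 5, 10, 20 or 30 minutes, and their final temperatures recorded. Gel densitometry, adjusted for dilution and fraction volume, will give pellet ELP (P) and supernatant ELP (S).

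**Calculation.** Loss equals P/(P + S), and predicted supernatant mass equals 300 mg × (1 − loss). We will provisionally budget about 240 mg for a brief spin and 200 mg for the longest. Those allowances are unverified for leaf extracts and our rotor, and our measurements will replace them.

**Decision.** We will select 2 minutes unless the gels show that clearing contaminants takes longer, in which case we will take the shortest adequate time. If nearly all ELP pellets at every duration, shortening is unlikely to rescue it.

**Product check.** The chosen supernatant will stand for 30 minutes at room temperature before a 20-minute spin at 25°C. We will redissolve the pellet cold and report mass, gel purity and A260/A280.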